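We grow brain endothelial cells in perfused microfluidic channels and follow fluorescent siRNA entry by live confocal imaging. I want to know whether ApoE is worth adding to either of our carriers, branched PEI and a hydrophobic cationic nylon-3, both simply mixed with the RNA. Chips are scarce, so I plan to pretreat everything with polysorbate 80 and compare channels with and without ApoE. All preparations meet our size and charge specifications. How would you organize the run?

A quick run of that design could wrongly dismiss ApoE, because both arms might be dark. Polysorbate 80 helps solid nanoparticles hold the protein, but it can stop polyplexes entering cells, and ApoE does not rescue them. Meeting your specifications cannot exclude this, nor can stronger protein binding.

Spend your chips on surfactant-free material. Let each polymer complex the siRNA for 30 minutes in 10 mM HEPES at pH 7.2, then split the batch. Bring one half to 12.5 µg/mL ApoE, give the other the same volume of buffer, and hold both at room temperature for an hour. Perfuse equal doses without serum, reserving a channel for free siRNA. Count only fluorescence inside cells, as the nylon-3 is likely to stick to their surfaces, and confirm your choice by knockdown.

Look for a marginal gain with PEI and a clearer one with the hydrophobic carrier. That expectation rests on limited work in static culture, so titrate ApoE in ordinary wells first. Success on a chip would not establish brain delivery, since adsorbed ApoE may be shed in blood.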